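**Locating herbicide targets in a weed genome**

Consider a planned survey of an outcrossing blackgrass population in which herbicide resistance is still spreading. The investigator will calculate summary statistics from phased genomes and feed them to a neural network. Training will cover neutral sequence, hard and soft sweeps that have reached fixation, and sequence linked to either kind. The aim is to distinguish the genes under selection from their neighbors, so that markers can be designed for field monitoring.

A linked call should not exclude a gene until the classifier has been tested on unfinished sweeps. In simulated mosquito populations, networks trained only on completed sweeps overlook most centered partial hard sweeps. They seldom call them soft and usually call them linked, possibly because these sweeps resemble the flanks of completed ones.

Agreement between laboratories is uneven, and the blackgrass network needs its own check. Simulate a few hundred centered hard sweeps under the weed's inferred history at each of three final frequencies, 0.3, 0.6 and 0.9. Compare their labels with those of completed sweeps and neutral controls.

Where misclassification is common, add partial hard sweeps, partial soft sweeps and a linked class for each. Train on 2,000 simulations per class, with partial sweeps ending at 0.20 to 0.99. Detection of partial hard sweeps can rise from roughly 20 to 80 percent.

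If held-out detection improves with little penalty in false positives or the original classes, design the markers from the expanded model's partial and completed sweep calls.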